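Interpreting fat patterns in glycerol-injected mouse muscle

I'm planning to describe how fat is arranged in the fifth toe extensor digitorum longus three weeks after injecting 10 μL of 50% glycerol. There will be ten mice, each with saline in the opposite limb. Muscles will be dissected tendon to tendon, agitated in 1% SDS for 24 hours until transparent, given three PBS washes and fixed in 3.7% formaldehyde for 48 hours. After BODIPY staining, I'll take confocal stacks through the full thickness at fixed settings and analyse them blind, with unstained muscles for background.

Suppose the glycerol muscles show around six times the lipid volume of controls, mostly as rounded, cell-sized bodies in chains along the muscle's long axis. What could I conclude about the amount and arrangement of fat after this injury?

The step to think about is the day in SDS before fixation, since a detergent might remove or move fat. SDS readily dissolves membranes and muscle fibre proteins, but it is poor at solubilising bulk triglyceride. An adipocyte's large droplet also sits within a basement membrane and collagen network that survives this treatment and holds it in place. The small droplets inside muscle fibres will largely go with the fibres, leaving adipocyte fat as what you measure.

If the large droplets were escaping and redistributing, you would expect irregular pools, fine dispersed droplets or fat collecting at the surface. Rounded, cell-sized bodies in longitudinal chains are what adipocytes lying between fibres look like, and agitation would not build that pattern. Both limbs also receive the same processing, so modest losses could not plausibly create a sixfold difference. Full-thickness imaging avoids the sampling error of a few sections, and the saline limb accounts for the needle and injected volume.

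You could conclude that, three weeks after glycerol injury, this muscle contains about six times as much adipocyte lipid as its saline control, arranged mainly as chains of fat cells running parallel to the fibres. Report the paired ratio across the ten mice with its confidence interval, together with representative three-dimensional views.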